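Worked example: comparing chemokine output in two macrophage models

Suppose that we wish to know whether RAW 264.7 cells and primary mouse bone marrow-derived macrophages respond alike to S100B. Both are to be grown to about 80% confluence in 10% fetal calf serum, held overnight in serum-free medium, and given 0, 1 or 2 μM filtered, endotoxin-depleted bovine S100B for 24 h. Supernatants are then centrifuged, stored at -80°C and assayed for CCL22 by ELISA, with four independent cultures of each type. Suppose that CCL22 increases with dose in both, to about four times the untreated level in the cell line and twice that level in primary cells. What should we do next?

We might first wonder whether a day in micromolar S100B injures the cells, so that the extra CCL22 is merely leakage. However, macrophages make CCL22 and secrete it as they go, holding little in reserve. Lysis could hardly double or quadruple what accumulates over 24 h, and losing cells would tend to lower output. Serum withdrawal is shared with the untreated controls, and CCL22 keeps rising at the higher dose in both models. The sensible reading is therefore stimulated secretion.

Each model is compared with its own baseline, so we can compare proportional responses directly. With four independent cultures of each, we can fit log CCL22 against dose and cell type, treating culture as a random effect. The interaction between dose and cell type tests whether fourfold really differs from twofold.

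Our next step is to run that analysis and report concentrations and fold changes with confidence intervals. The models agree in direction, with an apparently larger response in RAW 264.7 cells, so we can pursue the mechanism in the line and confirm key findings in primary macrophages.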